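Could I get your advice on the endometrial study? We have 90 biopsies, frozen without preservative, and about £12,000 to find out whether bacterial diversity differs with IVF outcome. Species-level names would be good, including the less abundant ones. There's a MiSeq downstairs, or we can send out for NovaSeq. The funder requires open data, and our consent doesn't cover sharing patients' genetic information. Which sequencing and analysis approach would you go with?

I'd run 16S amplicons on the MiSeq. Endometrial biopsy DNA is typically well over 99% human, so NovaSeq shotgun would miss rarer bacteria while mostly producing data you can't share.

1. Extract about 25 mg with bead beating, randomising outcomes across batches. Include blanks in each batch and a diluted mock community. Skip host depletion, since freezing damages bacteria and their DNA gets lost too.
2. Pilot 12 biopsies with 16S qPCR and sequencing to confirm signal above the blanks.
3. Amplify V1-V2 for about 30 to 35 cycles, with primers covering Gardnerella and Bifidobacterium. This region separates the main lactobacilli and tends to amplify less human DNA than V3-V4.
4. Sequence at 2x250 or 2x300, aiming for 50,000 to 100,000 pairs each. Two runs plus preparation should fit your budget.
5. Use DADA2, decontam and a reference covering vaginal species, leaving ambiguous calls at genus level.
6. Compare Shannon diversity and Lactobacillus dominance at equal bacterial depth, adjusting for age and embryo quality.
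7. Remove human reads, including mitochondrial ones, before deposition, because amplicon data can contain them. Clear this with your governance team and analyse those same files so the results reproduce.

If species names are essential, outsourced PacBio full-length 16S resolves more, provided the pilot shows enough intact bacterial DNA. Confirm any important rare species by targeted qPCR.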